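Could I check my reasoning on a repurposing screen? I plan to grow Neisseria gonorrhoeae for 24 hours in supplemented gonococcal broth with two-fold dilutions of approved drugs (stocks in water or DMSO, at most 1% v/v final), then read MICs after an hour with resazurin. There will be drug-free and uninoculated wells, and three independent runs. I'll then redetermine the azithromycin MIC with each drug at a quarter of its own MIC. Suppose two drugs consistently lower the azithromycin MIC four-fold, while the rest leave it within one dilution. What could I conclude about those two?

My first thought is whether the solvent could be doing the work, since gonococci are fairly delicate and DMSO might add to the stress of azithromycin. It would have to cause a four-fold shift by itself. If it is diluted along with the drug, a quarter-MIC well contains at most about 0.25%, which is unlikely to do that. If it is held at 1%, the other DMSO-dissolved drugs should show the same shift, and they don't. I would only pursue this if the two hits happened to carry the most solvent, in which case a matched DMSO well would settle it.

Next I wonder whether the drugs could suppress resazurin reduction without stopping growth. But the dye goes in after 24 hours, when grown and inhibited wells differ greatly in cell number, and each drug's own titration already shows that cells at a quarter of its MIC still reduce it. That makes a dye artefact an unlikely explanation.

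Then I ask whether two partial inhibitions could simply be adding up. Under simple dose additivity, a quarter of one drug's MIC would leave about three quarters of the azithromycin MIC still needed, which would read as no change or one dilution. Here only a quarter is needed, giving a fractional inhibitory concentration index of 0.25 + 0.25 = 0.5. That is right at the conventional synergy threshold, so the coarse dilution steps limit how strongly I would word it, but consistency across three runs supports a real effect.

I would conclude that both drugs potentiate azithromycin against this strain in vitro, just meeting the usual definition of synergy at the concentrations tested. The result doesn't identify a mechanism, such as efflux inhibition or increased permeability, or demonstrate killing. I would next run full checkerboards, include resistant isolates, and compare the effective concentrations with achievable free drug levels.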